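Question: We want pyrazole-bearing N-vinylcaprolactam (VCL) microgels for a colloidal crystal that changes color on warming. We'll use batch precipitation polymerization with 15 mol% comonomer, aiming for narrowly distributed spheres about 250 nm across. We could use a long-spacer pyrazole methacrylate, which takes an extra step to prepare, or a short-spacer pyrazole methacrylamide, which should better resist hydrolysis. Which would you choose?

Best answer: Either way, the ingredient that makes your device work is the last to react. That leaves it dependent on what has already formed, and early chains that are very hydrophobic probably stop a slow monomer from taking part.

Your color change needs VCL to get in after the comonomer's head start. If it doesn't, you could still obtain excellent spheres, and perhaps a brilliant crystal, only to find that the particles keep their size when heated.

Expect that from the short-spacer methacrylamide, which at 15 mol% in batch can give practically pure comonomer particles with no VCL shell. Choose the long-spacer methacrylate, whose incorporation tracks the feed from 5 to 15 mol%, although the evidence covers only a few monomers. Before assembling crystals, confirm the composition of dialyzed, dried particles by proton NMR with an internal standard, and check that their hydrodynamic size falls between 20 and 50 °C and recovers on cooling.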